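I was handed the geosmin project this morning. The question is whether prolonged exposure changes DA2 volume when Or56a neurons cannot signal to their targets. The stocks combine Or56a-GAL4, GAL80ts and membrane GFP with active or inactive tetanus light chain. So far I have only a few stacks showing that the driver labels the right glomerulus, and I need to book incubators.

The usual first move would be ten days at 30°C, starting with newly eclosed flies. But the toxin can harm axons, particularly young ones expressing plenty of it, so I could end up measuring injury. The inactive control couldn't distinguish that from silencing. I want the lowest working dose instead. I'll rear at 17°C, wait there until about adult day eight, then give four days at 27.5°C alongside geosmin or air. Those are only starting values, so I'll check axons blind for beading and confirm that projection neuron responses are blocked.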